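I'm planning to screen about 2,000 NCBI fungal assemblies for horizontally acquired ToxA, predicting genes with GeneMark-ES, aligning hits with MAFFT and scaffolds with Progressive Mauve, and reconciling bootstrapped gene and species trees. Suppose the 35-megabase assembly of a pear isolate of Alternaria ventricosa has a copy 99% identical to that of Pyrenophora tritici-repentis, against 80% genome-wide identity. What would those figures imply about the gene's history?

Your figures amount to 1% divergence at ToxA against about 20% across the genome. Vertical inheritance would require extraordinary conservation. Selection on the protein could preserve its amino acids, but synonymous sites and noncoding sequence should still have diverged considerably, so it is a poor explanation for 99% nucleotide identity.

I would also consider whether the sequence really belongs to this isolate, since contaminating DNA would give the same near-perfect match. However, 35 megabases is an ordinary size for Alternaria, leaving little room for a second fungal genome. Trace contamination remains possible, but it would have to come from one of the few known carriers, chiefly wheat pathogens, and happen to yield this locus in a pear isolate's assembly. A misjoin alone cannot create a ToxA sequence. Your Mauve alignment should show whether the gene sits within Alternaria sequence, and normal read depth and reads spanning the junctions would settle any doubt if the scaffold is short.

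The likeliest history is therefore horizontal transfer, long after Alternaria and Pyrenophora diverged, plausibly within a mobile element such as the ToxhAT transposon. The figures do not identify the donor or direction, because Parastagonospora nodorum and Bipolaris sorokiniana carry nearly identical copies and an unsampled intermediate is possible. With so few differences in a short gene, the flanking sequence will probably resolve the route better than the gene tree will.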